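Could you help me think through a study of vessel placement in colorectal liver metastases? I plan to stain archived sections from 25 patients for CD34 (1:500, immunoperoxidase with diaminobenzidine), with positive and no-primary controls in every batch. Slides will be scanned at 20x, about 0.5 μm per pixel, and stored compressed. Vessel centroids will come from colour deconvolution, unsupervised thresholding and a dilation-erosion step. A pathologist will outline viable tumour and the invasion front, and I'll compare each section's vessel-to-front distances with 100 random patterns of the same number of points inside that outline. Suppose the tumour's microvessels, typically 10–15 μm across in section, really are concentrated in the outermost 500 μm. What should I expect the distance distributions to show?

If your study gave the wrong answer with clean staining controls, I would look first at the conversion of brown pixels into points, because those controls say nothing about segmentation. The algorithm could miss faint vessels, merge neighbours, split a broken ring or count stray staining.

At your resolution, though, a vessel is 20–30 pixels across, so it should survive ordinary compression and a modest dilation-erosion step. Your random patterns also contain the same number of points as you detect, so errors spread evenly across the section do little harm. Uniform misses cost precision, and uniform false points dilute the pattern without reversing it. To erase a threefold enrichment at the rim, you would have to detect vessels there at only a third of the efficiency achieved in the centre. Merging in crowded areas could trim the peak, but is unlikely to be that severe.

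The other candidate is CD34 staining that varies with position, such as capillarised sinusoids in the adjacent liver, or nonspecific deposits in central necrosis. Either could bias the distances if included, but your viable-tumour outline excludes most of both, provided that you apply it to the detected and random points alike. Comparing a few rim and centre fields with manual counts would check both concerns.

You should expect the observed distances to be shifted towards the front, with an excess at 0–500 μm, a deficit deeper in and a smaller median than the random patterns. The cumulative curve should rise above the simulated envelope in most sections with enough vessels. The random distributions will themselves favour short distances, because outer bands contain more area, so the excess over them is your evidence. Separation will be weakest where viable tumour forms only a thin rim, since nearly every possible position is then close to the front.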